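Is a contest fair just because everyone gets the same treatment? Gene-finding programs learn from known genes supplied with some surrounding DNA. Give two programs the customary long stretch, and one can lose considerable accuracy while the other hardly notices. Nobody knows why, but the score now partly reflects your export setting.

Or consider ranking soil bacteria by their output of iron-scavenging molecules. Feed them all succinate, and strains that do their best on glucose can look feeble. You might discard your finest producer. In both cases, the competitors have different optima, and the default sits closer to one of them.

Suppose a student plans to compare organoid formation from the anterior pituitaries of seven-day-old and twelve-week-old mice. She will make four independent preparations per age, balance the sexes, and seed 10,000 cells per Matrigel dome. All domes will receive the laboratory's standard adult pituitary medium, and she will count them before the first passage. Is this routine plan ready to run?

Look at where her common condition comes from. It was tuned on one of the two groups, and such tuning tends to shortchange the other. Her two ages correspond to the programs or strains, and her medium to the DNA length or the succinate. She risks underrating the pups and reporting no age difference.

The bacteria might tempt you to offer a richer diet, but here you need a fact about pituitary. The factor-rich adult recipe suppresses neonatal organoid formation, perhaps because young stem cells already make some of those factors. Simplifying it raises neonatal yield enormously without detectably altering adult yield.

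So she should add a second medium before starting. It keeps RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin at her usual doses, and drops FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. She should divide all eight preparations between the two media, verify that adult counts are preserved, and base her main comparison on the reduced one.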